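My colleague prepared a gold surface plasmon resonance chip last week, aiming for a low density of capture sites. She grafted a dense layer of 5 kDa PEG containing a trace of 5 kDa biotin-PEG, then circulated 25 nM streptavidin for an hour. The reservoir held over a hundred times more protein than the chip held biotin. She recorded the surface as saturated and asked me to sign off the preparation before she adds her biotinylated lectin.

Treating tight binding plus surplus protein as proof of saturation is customary, but it assumes the biotin is reachable. On this chip, each biotin lies among chains as long as its tether and spends most of its time submerged. Association in such layers can fall from about 10⁷ to 10²–10³ M⁻¹s⁻¹. Putting those values into f = 1 − exp(−kCt), with C = 25 nM and t = 3,600 s, gives roughly 1–9% occupancy. A larger reservoir would not help.

I recommend rebuilding the layer with 3 kDa filler beneath the 5 kDa tether. If she must retain the coating, she should start with micromolar streptavidin.

The constants are rough inferences from nanoparticles, so a flat chip needs its own check. She should load separate channels at 25, 250 and 2,500 nM, rinse, and measure how much biotinylated lectin each captures, subtracting a channel blocked with free biotin. A plateau on the shorter filler provides her saturated reference. Extending the incubation will show whether the original sites fill slowly or remain inaccessible.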